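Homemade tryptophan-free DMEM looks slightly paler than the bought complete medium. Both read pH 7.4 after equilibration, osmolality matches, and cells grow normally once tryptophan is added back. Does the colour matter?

Almost certainly not. Matching pH and osmolality, plus normal growth on add-back, are the checks that count. Tryptophan is colourless, so the likeliest difference is the amount of phenol red. Standard DMEM has about 15 mg/L, but recipes vary, and serum adds its own tint.

Go ahead, with these usual precautions:

- Use your homemade medium plus tryptophan (16 mg/L) as the fed control, so both arms share the same base.
- Use dialysed serum in both arms, since ordinary serum supplies tryptophan.
- Store the medium cold and dark, because riboflavin is light sensitive.

The colour would only matter in an absorbance or fluorescence assay read directly in the medium, where you should blank against the same batch.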